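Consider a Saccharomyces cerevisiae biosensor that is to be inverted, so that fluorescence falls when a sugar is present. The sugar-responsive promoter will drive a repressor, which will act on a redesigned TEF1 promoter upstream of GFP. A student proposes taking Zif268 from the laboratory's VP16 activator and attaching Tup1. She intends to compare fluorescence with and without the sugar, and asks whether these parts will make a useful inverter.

A binding domain that serves an activator well can be a poor base for a repressor. In this yeast, Zif268 joined to Tup1 or the Sin3 C-terminus can nearly halt colony growth, even when moderately expressed. The matching TetR fusions allow normal colonies.

What harms the cells? The best guess is that Zif268 delivers the corepressor to other genomic sites, switching off genes required for growth. Is its nine-base recognition site, against TetR's 19, responsible? Perhaps, although a difference in how much of each protein accumulates could matter instead.

To build the inverter, fuse TetR to Tup1 and put four tet operators in the TEF1 promoter. Test the pair first with constitutive repressor expression, for example from the HAC1 promoter on a centromeric plasmid. Expect over 100-fold repression relative to the operator-bearing promoter alone, with just under a tenth of cells remaining brighter. Examine single cells and confirm that 50 µM tetracycline restores fluorescence throughout. The student should then connect the sugar-responsive promoter to TetR–Tup1.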